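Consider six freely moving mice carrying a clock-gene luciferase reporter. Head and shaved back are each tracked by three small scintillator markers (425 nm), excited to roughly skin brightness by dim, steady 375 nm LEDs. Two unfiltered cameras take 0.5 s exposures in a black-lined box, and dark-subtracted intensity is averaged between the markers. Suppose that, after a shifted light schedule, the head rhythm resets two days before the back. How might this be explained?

Your comparison assumes that stray light affects head and back alike, and it probably doesn't. The head markers may sit closer together, and the two surfaces reflect and fluoresce differently. Without filters, both marker glow and reflected LED light can reach the measured regions, and dark frames won't remove either. However, the markers are only about as bright as the skin, so their blurred edges should contribute a small fraction of the intensity between them. Exciting an efficient scintillator to that level also takes very little ultraviolet. Above all, the illumination is steady. Unequal constant offsets change the baselines and peak-to-trough ratios, but they leave peak times where they were.

Posture could make that background rhythmic, since a curled, sleeping mouse presents different surfaces from an active one. To create a two-day lead, though, this component would have to pull one site's phase by hours, which requires an amplitude approaching that of the reporter rhythm. That is unlikely for modest spill in a black-lined box with both regions tracked.

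Mice can also see 375 nm light, so you might wonder whether the LEDs act on the clock. But light that merely brings markers up to bioluminescent brightness should be far below the levels needed for appreciable resetting. It is also constant, so it supplies no time cue for either site.

I would read the result as a real difference in resetting speed, with the tissues transiently out of phase. The retina resets the suprachiasmatic nucleus, and nearby brain regions can follow quickly through neural input and the shifted sleep-wake cycle. Back skin follows more indirectly through hormones, body temperature and feeding, so a lag of two days is reasonable. Your head signal comes from superficial brain and any overlying tissue, so describe it as the head rhythm resetting first, without treating it as a direct recording of the central pacemaker.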